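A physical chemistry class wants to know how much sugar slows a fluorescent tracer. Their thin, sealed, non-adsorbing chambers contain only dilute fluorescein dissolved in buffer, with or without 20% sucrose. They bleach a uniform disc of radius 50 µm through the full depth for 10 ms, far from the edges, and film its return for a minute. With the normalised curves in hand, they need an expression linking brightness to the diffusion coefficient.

First count the moving populations. Signals add, so a small, deeply bleached slow pool can depress a single fitted coefficient. That possibility is disputed for fluorescent proteins in nuclei, but fluorescein in plain solution forms one diffusing population.

Hence ∂c/∂t = D∇²c applies, and 10 ms is effectively instantaneous against a recovery lasting seconds. Solving and averaging over a disc of radius w gives the fractional recovery

F(t) = exp(−2τ/t)[I₀(2τ/t) + I₁(2τ/t)],

where I₀ and I₁ are modified Bessel functions and τ = w²/(4D). Fit τ, confirm patternless residuals, and compare D = w²/(4τ) directly.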